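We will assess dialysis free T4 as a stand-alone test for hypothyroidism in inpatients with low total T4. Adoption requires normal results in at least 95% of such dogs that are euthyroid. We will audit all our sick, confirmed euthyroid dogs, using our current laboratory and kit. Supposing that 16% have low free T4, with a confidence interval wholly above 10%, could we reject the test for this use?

The audit pools everyone, while the decision concerns a subset, and such mismatches can hide poor performance. Dogs with normal total T4 seldom have low free T4, so they make the test look better. Without them, normal results can be anywhere from 41% to 97%. Laboratories differ, and anyone quoting a subgroup rate must check it locally.

For this decision, however, only the direction of the error matters. Removing those dogs would leave nearly all the false positives in a smaller group, raising a rate that already exceeds the permitted 5%. Whether the rise is slight or large, the test fails. On the supposed result, reject stand-alone use at this hospital, with the pooled analysis as proposed.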